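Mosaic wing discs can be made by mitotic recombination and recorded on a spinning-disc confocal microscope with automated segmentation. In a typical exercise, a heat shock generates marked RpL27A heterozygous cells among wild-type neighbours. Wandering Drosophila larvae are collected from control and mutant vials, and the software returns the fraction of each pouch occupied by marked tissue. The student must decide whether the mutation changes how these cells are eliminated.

Each area fraction reflects growth as well as death, and it depends strongly on the larva's sex. Minute cells cover substantially less pouch in males, with no detectable difference in border apoptosis, so a male-rich sample mimics enhanced elimination. The gap persists with autosomal FLP and is absent in neutral clones, making unequal induction unlikely. Sex larvae before dissection, and compare mutants with same-sex controls from the same heat shock. Separately score apoptotic losers within 8 µm of winners. This evidence comes from one laboratory, so check the gap in your own siblings.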